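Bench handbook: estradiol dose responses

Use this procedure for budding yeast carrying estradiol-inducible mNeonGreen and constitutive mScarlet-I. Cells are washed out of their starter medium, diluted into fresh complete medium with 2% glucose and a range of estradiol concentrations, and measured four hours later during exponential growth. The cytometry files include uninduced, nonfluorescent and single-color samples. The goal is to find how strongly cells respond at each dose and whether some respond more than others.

A green/red ratio reflects relative expression as long as intracellular pH is uniform and near neutral. When glucose is removed or exhausted, some cells acidify and lose mNeonGreen fluorescence while retaining mScarlet-I, so a red reporter divided by forward scatter is needed. These cells are growing exponentially in fresh glucose, so the standard ratio applies.

1. Gate on single, unbudded cells, because joined cells can blend different responses into one event.
2. Correct background and spillover with the nonfluorescent and single-color samples, since both can distort weak signals.
3. Divide green by red in each cell whose red signal is clearly above background. The reference accounts for shared variation in size and protein production.
4. Plot the median ratio against dose, including the uninduced sample, to show the strength of the response above baseline.
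5. Inspect each dose's full distribution, because a median can conceal nonresponders. Interpret reproducible spread or separate peaks as variation in reporter expression, and report the fraction of cells above the uninduced range.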